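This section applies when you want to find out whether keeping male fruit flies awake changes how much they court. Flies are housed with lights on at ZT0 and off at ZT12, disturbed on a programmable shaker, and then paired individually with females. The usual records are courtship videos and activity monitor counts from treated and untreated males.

1. Shake for 16 hours, ZT12-ZT4, at 15 seconds per minute. This impairs courtship severely. A single night (ZT12-ZT0) leaves it nearly normal and can mislead you, although the same duration at ZT16-ZT4 lowers it.
2. Shake a second group over ZT20-ZT4 at 30 seconds per minute. Window length times fraction shaken gives four hours in both groups, and neither gets extra recovery time. Much better courtship in this group points to prolonged sleep loss as the cause.
3. Test undisturbed males alongside them, because the hour of testing may affect scores.
4. Assay about 24 males per group for 10 minutes, starting 30 minutes after shaking ends, so the delay is uniform.
5. Measure lost sleep and rebound in parallel flies against the same hours before deprivation. Loss alone does not establish sleep need.
6. Record walking. Slowing is expected, but immobility makes courtship scores hard to interpret.
7. Pilot your conditions and report the schedule. The evidence covers only one strain, small chambers and decapitated virgin females.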